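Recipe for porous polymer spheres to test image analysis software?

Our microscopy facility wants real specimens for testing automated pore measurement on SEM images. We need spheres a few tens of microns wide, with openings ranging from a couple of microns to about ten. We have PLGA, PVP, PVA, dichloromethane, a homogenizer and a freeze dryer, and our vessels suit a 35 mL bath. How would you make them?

The pores in single-emulsion PLGA/PVP spheres are largest over a short span of oil-to-water ratios. With an 80/20 blend, they are below a micron at 1% v/v, reach micron scale at 2–2.5%, and shrink or disappear once you hit 3%. For your bath, that means measuring out 0.70–0.88 mL of polymer solution.

Pouring in a few milliliters misses that span. So does calculating a volume that stays under dichloromethane's water solubility of roughly 1–1.5%, which can leave you short by a factor of two or three.

1. Make a 200 g/L solution of 80/20 PLGA/PVP in dichloromethane. Use 85:15 PLGA (0.6 dL/g) and roughly 3.5 kDa PVP if possible.
2. Take 0.02 times the bath volume, here 0.70 mL, and inject it into 0.5% w/v PVA.
3. Homogenize at 10,000–13,000 rpm for one minute, then leave it to evaporate overnight at room temperature.
4. Freeze-dry, wash away the PVP and collect the 40–100 µm sieve fraction.
5. Use FTIR to check that the PVP is gone, and measure several spheres by SEM.
6. Before altering anything else, compare this batch with ones at 1.5%, 2.5% and 3%. Undersized pores can come from either side of the optimum.
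7. Build your size range at 2% by adding proportionally more PVP. A 70/30 blend gives openings of several microns, and 40/60 gives ten or more.
8. If they need opening further, treat them for 0.5–3 minutes with 0.25 M sodium hydroxide and ethanol (30/70 v/v), then dilute fiftyfold with water. Cores may be destroyed by five minutes, and this is no dependable fix for a badly chosen ratio.

Step 6 matters because the evidence for these ratios is narrow. Redo it whenever polymer grade, concentration, mixing or evaporation changes, and don't count on the same numbers for another solvent, another porogen or a double emulsion.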